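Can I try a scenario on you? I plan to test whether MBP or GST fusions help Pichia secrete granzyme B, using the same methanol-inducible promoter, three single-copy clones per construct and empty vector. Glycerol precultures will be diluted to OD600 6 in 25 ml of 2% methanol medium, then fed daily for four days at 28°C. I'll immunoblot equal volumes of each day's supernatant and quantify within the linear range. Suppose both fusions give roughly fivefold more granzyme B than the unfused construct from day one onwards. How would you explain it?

The immunoblot responds to granzyme B epitopes accumulated in a fixed volume of medium. If the partners did nothing for yield, equal volumes should give similar signals, unless the cultures or their detection differed.

More cells, or more lysis, could raise the signal. However, all cultures start at OD600 6, and methanol supports only roughly one or two doublings in the first day. A fivefold biomass gap by then is implausible, as is enough early lysis with both fusions to sustain the difference. Matched promoters and single-copy clones also exclude gene dosage.

Larger fusions could transfer differently, or their partners could mask epitopes, but with an anti-granzyme B antibody on a denaturing blot these effects are more likely to lower the signal than to raise it fivefold. Empty vector accounts for cross-reacting host proteins.

The likeliest explanation is that both partners really increase the secreted yield, probably by acting as well-folded carriers that help granzyme B pass through the secretory pathway with less aggregation or degradation. Protection from proteases in the medium could contribute, although a steady advantage from day one fits improved production and export better. The result concerns protein amount, so enzyme activity after release from the partner needs its own assay.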